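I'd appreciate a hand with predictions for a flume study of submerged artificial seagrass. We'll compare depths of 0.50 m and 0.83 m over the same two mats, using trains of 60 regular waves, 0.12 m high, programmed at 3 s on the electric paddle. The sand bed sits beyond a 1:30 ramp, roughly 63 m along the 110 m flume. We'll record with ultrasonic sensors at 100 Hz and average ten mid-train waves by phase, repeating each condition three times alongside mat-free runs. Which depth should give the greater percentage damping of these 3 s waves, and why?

I'll start with the motion the blades feel, taking the depths and wave height as those at the mats. Linear theory gives wavelengths of roughly 6.4 m at 0.50 m depth and 8.0 m at 0.83 m. Both are long relative to the depth, so the orbital motion reaches the bed, with peak speeds of about 0.25 and 0.18 m/s respectively. Drag dissipation scales roughly with speed cubed, making it about 2.5 times greater in the shallower water. The waves also carry energy more slowly there, at about 2.0 against 2.4 m/s, so the fractional loss per metre would be roughly three times greater for rigid stems.

I wonder whether blade bending could cancel that advantage, since faster flow streamlines flexible blades. But even if dissipation scaled only with speed squared, the shallow case would lead by about twofold. Bending should narrow the gap without closing it.

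I also need to consider whether local wave height fairly represents energy. The trains last 180 s and an end reflection could return in roughly 40 to 50 s, so mid-train waves may include one. The shallower waves will also have sharper crests and stronger harmonics, although a height-to-depth ratio of 0.24 is well short of breaking. Both effects make height vary along the flume and survive phase averaging. However, mat-free runs at the same depths and sensor positions should reproduce most of that pattern. The remainder would have to rival a twofold or threefold difference to reverse the ranking, which seems unlikely unless the mats barely damp at all.

I expect greater percentage damping at 0.50 m, roughly two to three times that at 0.83 m while total losses are modest, measured against the matching mat-free runs. The canopy fills more of the water column and meets faster orbital flow, so it removes a larger share of the passing wave energy.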